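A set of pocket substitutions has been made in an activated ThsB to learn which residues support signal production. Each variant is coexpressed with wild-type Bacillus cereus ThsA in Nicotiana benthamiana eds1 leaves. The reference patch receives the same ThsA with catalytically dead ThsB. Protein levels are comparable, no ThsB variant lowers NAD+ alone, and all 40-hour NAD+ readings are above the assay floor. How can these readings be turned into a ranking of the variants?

Suppose that NAD+ is made at rate s and consumed with first-order constants k for the host, b for resting ThsA and a for signal-induced activity. Near steady state, a test patch contains

N = s / (k + b + a).

The dead producer makes no signal, so the reference contains

N₀ = s / (k + b).

Dividing and rearranging gives

N₀/N − 1 = a / (k + b).

This requires the same b in both patches. It can fail when the reference is a ThsA SLOG-pocket mutant, because that domain appears to restrain the enzyme and altering it can raise b. Here all substitutions are in ThsB. Every patch has wild-type ThsA at a comparable level, so b is shared and ordinary normalization holds.

Calculate N₀/N − 1 within each leaf, average across plants, and rank the variants beside their activated parent. Values near zero indicate no detectable stimulation, while larger values indicate more. Because leaves may not reach steady state and ThsA can saturate, read the scores as an ordering, without converting them into signal concentrations.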